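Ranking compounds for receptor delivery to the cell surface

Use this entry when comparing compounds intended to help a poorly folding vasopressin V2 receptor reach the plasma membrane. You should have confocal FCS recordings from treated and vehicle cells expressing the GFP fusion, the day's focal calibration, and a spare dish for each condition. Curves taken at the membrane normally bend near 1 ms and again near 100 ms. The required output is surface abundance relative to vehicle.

1. Record a few spare cells at the normal and doubled pinhole diameter. The early bend is easily taken for blinking, but intact receptor on internal membranes also moves through the focus. Diffusion takes longer in the larger volume. If the timing is unchanged, fit that bend as photophysics instead.

2. For a bend that shifts, fit G(τ) = P·[(1 − f)·A + f·B]/N + G∞. Use A = 1/(1 + τ/τslow) for the surface and B = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))] for the interior, fixing the focal aspect ratio s by calibration. Without B, a compound that merely builds up internal receptor could appear to improve delivery.

3. Set P = 1 − T + T·exp(−τ/τT), starting τT at 5–10 µs. Bound it well below τfast so that photophysics cannot absorb the internal signal.

4. Refocus slightly into the cytoplasm. The fast share f should rise while both diffusion coefficients hold steady. Check this because support for the model comes from just two transiently expressed adrenergic receptors.

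5. Rank compounds by (1 − f)·N relative to vehicle, at the normal pinhole. Call this apparent surface abundance, because f is a molecular fraction only when both species are equally bright.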